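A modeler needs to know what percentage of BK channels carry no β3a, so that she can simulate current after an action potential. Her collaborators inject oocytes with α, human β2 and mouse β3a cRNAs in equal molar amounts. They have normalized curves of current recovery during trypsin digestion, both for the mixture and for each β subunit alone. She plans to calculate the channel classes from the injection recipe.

Start with how sites fill. Injected amounts Q2 and Q3 compete with weights s and 1, so a site holds β2 with probability

p = sQ2/(sQ2 + Q3).

Using the recipe assumes s = 1. For this pair in oocytes, s is roughly four or more, although β3a expresses well alone.

Next, an inactivation domain survives digestion with probability a = exp(−t/τ2) for β2 or b = exp(−t/τ3) for β3a, with distinct time constants taken from the controls. Sustained current requires losing all four domains. Independently filled sites therefore give recovery

f = [1 − pa − (1 − p)b]^4,

whereas separate populations give

f = p(1 − a)^4 + (1 − p)(1 − b)^4.

Both approach pure β2 as p rises, so equimolar data discriminate poorly. Request 4-, 8-, 12- and 24-fold β3a excesses from common stocks and one oocyte batch. Fit each equation across the series with a single s, and compare residuals.

The fraction lacking β3a is then p^4 under mixing or p under segregation. If s = 4, equimolar mixing gives about 40%, against the recipe's 6%. Treat this as an estimate, because a good fit does not prove independence.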